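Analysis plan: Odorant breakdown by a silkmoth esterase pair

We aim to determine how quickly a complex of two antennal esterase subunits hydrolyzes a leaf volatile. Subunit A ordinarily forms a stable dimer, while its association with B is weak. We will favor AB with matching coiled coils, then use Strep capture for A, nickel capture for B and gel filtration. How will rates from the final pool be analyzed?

Composition will be established before any rate is assigned to AB. Tethering and double purification can leave substantial homodimer in EGF-bound, kinase-deleted EGFR/HER2. Whether our esterase behaves likewise needs checking, because any hydrolysis by AA would otherwise be counted as AB's.

First, we will apply equal samples to excess B-specific resin and to blank resin, then probe the unbound fractions for A and B. Loss of both on the specific resin alone will indicate little separate AA. If substantial A remains after complete removal of B, gel filtration will show whether it is dimeric or free. Either form could arise during capture, so quantities will come from the untouched pool.

Second, quantitative mass spectrometry will supply the A:B molar ratio, R. Where only AA and AB are present, the AB fraction is f = 2/(R + 1).

Third, we will assay AA at the same substrate concentration, pH and temperature. Treating the dimers as independent, we will calculate k_AB = [k_obs − (1 − f) × k_AA]/f, with every rate per dimer.

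Rates will be labeled as pool activity until AA has been excluded or corrected for, and as AB activity thereafter.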